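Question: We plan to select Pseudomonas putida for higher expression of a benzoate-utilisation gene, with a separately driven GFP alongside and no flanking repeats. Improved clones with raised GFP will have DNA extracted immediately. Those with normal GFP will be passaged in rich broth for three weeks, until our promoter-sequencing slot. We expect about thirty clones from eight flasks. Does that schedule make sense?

Best answer: Your timetable sorts clones by the absence of one indirect response. Such responses can fail while the underlying event is real. In cochlear-implant users, one brain response to pulse fluctuations usually vanishes when they are shallow, for unknown reasons, although another shows that they are still encoded.

For you, GFP rises with amplification only if the duplicated stretch reaches it, and benzoate gives no reward for that. Your waiting group could contain amplifications, which tend to collapse without selection. Three weeks later, the evidence might be gone.

In E. coli, duplications arise without flanking repeats and can exclude even an adjoining marker. I'd suspect the same in your strain until checked. Freeze cells and extract DNA from both groups immediately, with minimal unselected growth. Then run qPCR for the selected gene against a distant single-copy locus, including ancestral replicates. The stored DNA can wait for promoter sequencing.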